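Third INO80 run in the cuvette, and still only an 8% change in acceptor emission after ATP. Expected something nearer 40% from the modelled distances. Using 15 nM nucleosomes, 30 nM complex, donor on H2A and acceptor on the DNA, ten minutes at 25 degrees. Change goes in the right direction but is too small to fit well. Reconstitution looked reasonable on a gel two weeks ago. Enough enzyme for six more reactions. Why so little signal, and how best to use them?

My best bet is that only a fraction of your nucleosomes are intact and able to report, with incomplete remodelling next. The 40% is probably optimistic too, since it assumes every particle is labelled and moves fully.

Before spending enzyme, rerun the native gel and scan both dyes. Then compare FRET at 15 nM before and after adding NaCl to 2 M, normalising to directly excited acceptor. That gives your available range. If it's small, suspect free DNA, lost dimers, poor labelling or direct excitation background. Subtract the background, and repurify or remake the nucleosomes if needed. Also check the linker, since INO80 slides poorly with less than about 50 bp and well with 80.

I'd use the six reactions like this:

1. Run good nucleosomes at 30 degrees for yeast INO80, or 37 for human, recording for 45 to 60 minutes. Use fresh 1 mM ATP, magnesium in excess of it, about 50 mM KCl and 0.1 mg/mL BSA. Quench with excess ADP and competitor DNA, then run the product on a native gel.

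2. Repeat without ATP, to measure bleaching and binding effects and provide the gel reference.

3. If sliding is incomplete, spend two reactions' worth on one run at 60 nM enzyme. A larger change suggests that active enzyme was limiting.

4. Keep the last two for repeats of the best condition, or the dye check below.

The gel from that first run is the deciding test. If most particles have moved but FRET barely changes, save the enzyme and fix the labelling. The two H2A copies sit at different distances from the acceptor, so check that your model includes both.

If little moves even at 60 nM, suspect the enzyme preparation. If your acceptor is on linker DNA that gets pulled into the core, though, the dye itself may obstruct sliding and make the DNA slip back. This doesn't happen in every system and may not with INO80, so check by spending one reaction on matched unlabelled nucleosomes and comparing the fraction shifted on a stained gel. If they slide better, move the acceptor to the exit side.

Should the signal stay small, take timed aliquots and fit the gel band fractions instead. At 5 to 10 µL per point, one cuvette's worth can give you a whole time course.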